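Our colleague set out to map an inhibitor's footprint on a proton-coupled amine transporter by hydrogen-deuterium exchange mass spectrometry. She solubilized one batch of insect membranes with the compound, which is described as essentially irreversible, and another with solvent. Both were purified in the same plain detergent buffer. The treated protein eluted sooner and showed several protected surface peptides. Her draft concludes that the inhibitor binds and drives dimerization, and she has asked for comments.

The protein last met free inhibitor before the first column. Its site could therefore be empty, since persistence in energized membranes need not extend to detergent. A captured host complex could explain both the earlier elution and the surface protection, so neither establishes binding or a dimer.

The essential repair is to add inhibitor to purified material. She should divide one fraction and hold it on ice for two hours with either 100 µM compound, in molar excess, or matched solvent. Even gradient-stimulated inhibitors can bind under these unenergized conditions. She can then repeat the exchange on aliquots of identical protein composition. New protection around the pocket would suggest that the original sample was not fully occupied.

She should also check the early peak for color and additional bands, and search an ordinary digest against the insect proteome. A search containing only her construct cannot reveal a partner.

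The rationale comes from limited structural work, and other groups' outcomes are inconsistent. She should confirm it by measuring retained compound by LC-MS after removing free drug, with a detergent-only control.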